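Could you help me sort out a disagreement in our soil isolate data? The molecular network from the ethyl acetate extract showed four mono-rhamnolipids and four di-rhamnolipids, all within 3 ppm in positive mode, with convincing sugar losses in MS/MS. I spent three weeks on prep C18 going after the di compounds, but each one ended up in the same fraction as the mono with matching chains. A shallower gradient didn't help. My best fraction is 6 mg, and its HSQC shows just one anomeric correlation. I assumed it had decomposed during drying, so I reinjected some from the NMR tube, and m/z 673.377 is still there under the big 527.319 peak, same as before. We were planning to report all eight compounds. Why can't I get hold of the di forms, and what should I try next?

Your di forms are most likely made in the electrospray source, probably when rhamnose released there attaches to intact mono molecules. Such ions can give correct masses, convincing sugar losses and their own network nodes. Real di-rhamnolipids normally elute earlier than their mono partners on C18, so four coeluting pairs and one anomeric signal point to an artefact, although NMR can miss traces.

Pause the prep work and overlay the 673.377 and 527.319 traces from your crude extract, looking for a separate, earlier di peak. Then run your fraction at tenfold and hundredfold dilution. An artefact should track the mono peak and may shrink relative to it. Check negative mode too (649.380 versus 503.323).

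To settle it, spike in a commercial mixture containing di-rhamnolipid, which should give a separate peak. Unless your extract has its own resolved di peaks, report four compounds, putative without a standard or NMR, and list the di ions as probable source artefacts. Your 6 mg is probably good mono-rhamnolipid.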